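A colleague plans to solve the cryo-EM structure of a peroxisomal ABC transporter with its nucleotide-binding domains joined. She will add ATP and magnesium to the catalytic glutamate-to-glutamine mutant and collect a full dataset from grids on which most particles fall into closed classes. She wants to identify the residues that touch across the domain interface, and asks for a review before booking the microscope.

This mutation deserves a second look whenever an experiment needs each molecule to remain closed. It holds TmrAB shut for many minutes, yet surface-tethered bovine MRP1 in detergent at room temperature reopens after about half a minute with or without it. Someone who needed a persistently closed reference would therefore have to compare the mutant and vanadate-treated wild type with untrapped wild type, measuring both closed occupancy and dwell time.

Her reconstruction depends only on how many particles are closed at the instant of freezing, and on her grids most are. A molecule that would have opened a second later contributes the same image as one that would have stayed shut for an hour. Ordinary classification will set the open minority aside, so lifetime measurements would change nothing about her plan.

She should describe the result as the closed conformation of the mutant, without inferring how long it lasts. The plan is sound, and she should book the microscope and collect the data as intended.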